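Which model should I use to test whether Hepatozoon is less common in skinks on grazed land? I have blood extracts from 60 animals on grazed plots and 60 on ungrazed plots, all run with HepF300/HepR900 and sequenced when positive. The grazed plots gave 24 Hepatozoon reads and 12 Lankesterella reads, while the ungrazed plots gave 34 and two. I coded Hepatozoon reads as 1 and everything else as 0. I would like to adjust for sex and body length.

Recode the 14 Lankesterella animals as unknown and retest them for Hepatozoon before fitting anything. Your primers amplify eimeriorinids in preference to their intended target, so a skink with both parasites can yield a clean Lankesterella sequence. Most of these doubtful zeros are on grazed land, where they could create your entire effect.

To see what is at stake, calculate P/N to (P+U)/N, where P is positives, U is unresolved animals and N is animals screened. Detected prevalence is 40–60% on grazed plots and 57–60% on ungrazed plots.

Run those extracts with hemogregarine-specific primers such as the HEMO pair, or with a calibrated melt-curve qPCR, and verify positives by sequencing. Assign 0 only after a negative independent molecular test. Gamonts on a smear establish hemogregarine infection, but a blank smear can miss a light one. Evidence for the primer preference is limited and its strength is unmeasured, so don't assume all 14 are positive.

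Then fit a logistic model with grazing, sex, length and a random effect for plot. If any animals remain unresolved, check whether your conclusion survives their least favorable coding.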